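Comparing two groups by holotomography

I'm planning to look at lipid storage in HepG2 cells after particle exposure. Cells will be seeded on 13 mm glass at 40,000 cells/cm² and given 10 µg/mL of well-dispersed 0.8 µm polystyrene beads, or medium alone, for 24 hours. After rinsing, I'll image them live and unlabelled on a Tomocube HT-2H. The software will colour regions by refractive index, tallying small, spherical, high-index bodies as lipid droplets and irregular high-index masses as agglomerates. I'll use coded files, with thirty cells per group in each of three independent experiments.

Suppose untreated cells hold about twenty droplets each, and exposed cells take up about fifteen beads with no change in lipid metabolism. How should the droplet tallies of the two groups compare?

Let's start with what this counting rule was built on: ordinary cells, where a small, round body of very high refractive index is almost always a lipid droplet. It silently relies on nothing else fitting that description. Cytoplasm sits at roughly 1.36 to 1.38, and stored lipid at roughly 1.46 to 1.50.

We might first worry about the cell's own dense structures, since index says nothing about chemistry. But lysosomes and granules generally have lower indices than lipid, and nucleoli are larger and sit in the nucleus. They would also have to differ between groups by several objects per cell to matter, so they are probably a modest shared background.

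Now we add polystyrene. Each bead is a 0.8 µm sphere with an index near 1.59, well resolved and squarely within the droplet size range. It passes every test for a droplet. The agglomerate category only catches irregular clumps, and we have taken care to disperse the beads. Some may cluster inside cells, but nearly all would have to do so to remove the problem. Could their higher index rescue us? Only if we set a validated upper limit, and because reconstruction underestimates the index of small objects, beads and droplets may overlap. Coding the files won't help, since the error lies in the rule itself.

So we should expect about 35 "droplets" per exposed cell against 20 in controls, an apparent rise of roughly 75% with no change in lipid, or somewhat less if beads cluster. To measure storage, we should use fluorescent beads and exclude them using the instrument's fluorescence channel, and confirm droplets with a spectrally separate lipid marker, checking that it doesn't also stain polystyrene. Running beads alone in a gel through the same software will quickly show how they are classified.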